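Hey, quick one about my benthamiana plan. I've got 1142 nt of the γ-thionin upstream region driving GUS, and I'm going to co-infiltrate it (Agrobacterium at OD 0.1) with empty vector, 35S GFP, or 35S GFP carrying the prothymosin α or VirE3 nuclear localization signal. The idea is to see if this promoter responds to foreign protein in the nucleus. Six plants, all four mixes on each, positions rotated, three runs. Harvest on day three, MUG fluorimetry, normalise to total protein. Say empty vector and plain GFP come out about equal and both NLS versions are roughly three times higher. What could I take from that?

GUS activity on day three reflects both the activity of the promoter and the amount of reporter T-DNA being expressed. The match between empty vector and plain GFP indicates that an extra, strongly expressed protein has little effect by itself. Placing every mix on every plant in rotated positions accounts for plant and leaf differences, and the response to Agrobacterium is shared by all four treatments.

The main alternative is that nuclear GFP raises output from any co-delivered reporter. To explain this result, it would have to triple T-DNA delivery, transcription or GUS accumulation generally. However, the localization signals are made in the plant only after transfer is under way, and they are attached to GFP, which has no known capacity to escort T-DNA, activate transcription or suppress silencing. Competition for importins would, if anything, be expected to hinder delivery. A small general effect is possible, but a threefold gain from both fusions is unlikely. A constitutive promoter driving GUS would test this directly if a formal claim of promoter selectivity is wanted.

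Another possibility is that a tag has an activity of its own, particularly as VirE3 is a bacterial effector. Only its localization signal is present, though, and a signal from an unrelated animal protein gives the same increase. Their shared targeting function is a much simpler explanation than two separate activities of equal size.

The reasonable reading is therefore the intended one: the 1142 nt region responds to nuclear targeting of a foreign protein, giving about three times the reporter output in infiltrated leaves. Since plain GFP also diffuses into nuclei, the stimulus is active import or nuclear enrichment beyond that baseline. The result does not distinguish between those two triggers, and extending it to the native γ-thionin gene would require measuring its transcript.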